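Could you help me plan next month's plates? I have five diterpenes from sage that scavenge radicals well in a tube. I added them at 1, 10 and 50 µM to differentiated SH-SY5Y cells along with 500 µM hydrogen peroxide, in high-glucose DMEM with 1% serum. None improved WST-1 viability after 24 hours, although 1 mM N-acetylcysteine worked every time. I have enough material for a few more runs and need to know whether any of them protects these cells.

Most people would try pretreatment next, but change the medium first. DMEM with 1% serum can conceal protection that appears in Neurobasal with simultaneous dosing. N-acetylcysteine works in either, so it cannot warn you of this.

1. Differentiate for six days with 10 µM retinoic acid.
2. One day before dosing, switch to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Keep parallel plates in your DMEM. If material is short, prioritize Neurobasal.
3. Titrate peroxide in each medium, expecting roughly twice the viability loss in Neurobasal at your dose. Include matched injury levels, because heavier damage leaves more room for rescue.
4. Test each diterpene alone in both media and in every differentiation state you use, since toxicity can change with either.
5. Apply compounds and peroxide together for 24 hours. Protective windows are narrow, so try closer doses, such as 1, 2.5, 5, 7.5 and 10 µM. Include 1 mM N-acetylcysteine and 5 µM carnosic acid, your medium-sensitive reference.
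6. Read WST-1 and LDH, with cell-free wells to detect interference.
7. Within each medium, calculate percent protection as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals. Test the compound-by-medium interaction, because significance in just one medium does not establish a difference.

For now, record "no protection detected in this medium at this injury level." If carnosic acid fails in Neurobasal too, check its stock and the injury level before believing other negatives.

This advice rests on one responsive compound from one laboratory, and the cause is unknown, so your parallel plates are the check. Some protectants stay negative in both media, and Neurobasal is not known to predict animal results better. Confine your claims to the cells, medium and insult you tested.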